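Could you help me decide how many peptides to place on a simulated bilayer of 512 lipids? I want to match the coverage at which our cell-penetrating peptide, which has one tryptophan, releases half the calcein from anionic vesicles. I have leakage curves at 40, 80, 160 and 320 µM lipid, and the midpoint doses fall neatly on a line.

Taking that line's slope as coverage could overcrowd your simulation, because leakage can overstate partitioning severalfold despite a good fit. The evidence is limited, so measure your own binding.

Record blank-subtracted tryptophan spectra of matching dye-free samples at each midpoint, since partitioning can vary non-monotonically with both concentrations. Fit two log-normal bands, fixing the free band's position and width from peptide in buffer. Free peptide equals that reference's concentration times the sample-to-reference ratio of free-band amplitudes. For the condition you simulate, place 512 × (total peptide − free peptide)/lipid copies.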